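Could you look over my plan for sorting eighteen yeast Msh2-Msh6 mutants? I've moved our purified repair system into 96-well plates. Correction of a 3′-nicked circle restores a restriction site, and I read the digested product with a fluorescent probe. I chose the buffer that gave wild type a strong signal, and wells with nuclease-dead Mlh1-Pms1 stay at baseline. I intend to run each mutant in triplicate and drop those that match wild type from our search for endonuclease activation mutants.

Add a second salt concentration before you drop anything. A buffer chosen because wild type works well can also let a defective mutant work well. At 100 mM KCl, an activation defect that is obvious at 140 mM can vanish entirely. Your nuclease-dead wells would stay dark either way, and replicates would simply repeat the misleading pass.

1. Make a salt spreadsheet for each stage, using total = Σ(Cᵢ × Vᵢ)/V, where Cᵢ and Vᵢ describe each addition and V is the well's reaction volume. Dilute protein stocks bring in more storage buffer, so compensate well by well.
2. Verify that wells lacking Mlh1-Pms1 give little repair. Try 0.2 nM Exo1 with 5 nM circles first, since too much Exo1 bypasses incision.
3. Lay out paired blocks at 100 and 140 mM total KCl, each containing the mutants, wild type and background wells. If 140 mM impairs wild type, try intermediate values and keep the highest harmless one.
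4. Hold the circles, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC at 30 °C for ten minutes with ATP, 4–5 mM magnesium and 0.5 mM manganese. Do not save the metal for a start solution. Then dispense the remaining proteins.
5. Prepare companion reactions at exactly the same salts, leaving out Exo1, RPA and polymerase. After thirty minutes, run a denaturing gel and probe the nicked strand. This can reveal partial defects that a two-hour repair endpoint understates.
6. Compute (mutant − background)/(wild type − background) within each block over at least three independent runs, keeping the salts separate in your report.

Retain every mutant whose score sinks at higher salt. Where plate and gel conflict, see whether more salt removes the pass and less salt rescues the failure.

Support for 140 mM is narrow, so let your wild-type titration guide you. Check apparent passes in yeast too, because a sliding-clamp defect can escape the nicking assay even at higher salt.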